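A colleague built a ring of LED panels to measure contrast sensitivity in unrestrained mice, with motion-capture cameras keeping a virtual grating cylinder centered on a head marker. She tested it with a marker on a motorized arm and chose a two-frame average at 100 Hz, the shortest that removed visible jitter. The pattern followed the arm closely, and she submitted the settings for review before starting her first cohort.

The arm cannot be startled, so this test misses the main risk. Rapid recentering expands stripes on one side, which can seem to loom. A mouse then jerks, moving the cylinder and renewing the scare. She should slow the center with an average of about 70 frames, keeping rotation and scored head angles outside it. Because the evidence is anecdotal, she should then log head and center positions with live mice, increase the window until these back-and-forth bouts vanish, and retain that value for all groups.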